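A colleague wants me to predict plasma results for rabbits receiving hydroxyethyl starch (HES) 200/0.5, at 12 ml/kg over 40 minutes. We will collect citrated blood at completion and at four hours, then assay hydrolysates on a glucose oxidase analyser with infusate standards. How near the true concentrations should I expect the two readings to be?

The analyser counts one form of a mixed target. Whenever processing favours other forms, such counts come up short, as when scabies slides are called negative because they hold only broken mites and shells.

My overlooked pieces are hydroxyethylated glucose units. If their share grows, I will underestimate retention.

I suspect that both readings will be low. In pigs given HES 130/0.42, substitution rises mostly within a 30-minute infusion, probably by selective clearance, and total-glucose results stand roughly 15–30% higher from the first sample through four hours. Rabbits and this starch could behave differently. To find out, I will also measure both hydrolysates with o-toluidine, which sees either form, and report those values after correcting for dilution by the citrate, using freshly spiked ice-cold plasma as my agreement control.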